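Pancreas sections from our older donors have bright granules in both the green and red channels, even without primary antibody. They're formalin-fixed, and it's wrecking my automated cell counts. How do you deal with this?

That's almost certainly lipofuscin, which accumulates in human beta cells with age and fluoresces across channels.

1. After immunostaining, apply filtered 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes, rinse well in PBS and use an aqueous mountant. TrueBlack, diluted 1:20 in 70% ethanol for 30 seconds, is better if you image in far-red, where Sudan Black adds background.
2. Avoid detergent after quenching, because it strips the dye, and check on a spare section that your weakest marker survives.
3. Segment on DAPI nuclei and set thresholds using a quenched no-primary control.

For existing images, mask puncta that are bright in both channels before counting. Check a few fields by hand, since masking can also remove real double-positive signal.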